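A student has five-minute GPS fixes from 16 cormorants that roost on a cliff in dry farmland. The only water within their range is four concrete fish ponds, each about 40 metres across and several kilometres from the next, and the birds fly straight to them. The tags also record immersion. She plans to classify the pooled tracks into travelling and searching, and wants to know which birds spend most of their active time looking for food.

Fit the ordinary pooled hidden Markov model with two movement states, and compare the birds' budgets as planned.

**Question 1. Why are two states enough here?**

One search state causes trouble when animals search tightly inside patches and also loosely around them. Part of the loose movement is then counted as transit, by different amounts in different animals, so a wide searcher appears to forage less. That situation calls for a comparison with a pooled model containing focused search, broad search and transit.

These cormorants can only fish in isolated 40-metre ponds, which they reach by direct flight. Any search step is confined to a pond, whereas five minutes of flight covers kilometres. They have no surrounding water to search loosely, so there is no broader scale for transit to absorb.

**Question 2. How should she calculate the budgets?**

She should first set aside perching, recognised as dry and stationary intervals, and stretches with unreliable fixes as separate known states. She then calculates step lengths and turning angles and fits one model to all 16 birds, using gamma steps and wrapped Cauchy angles with mean zero. She tries about 25 plausible random sets of starting values and keeps the converged fit with the highest likelihood.

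The state with short, turning steps is search, and the one with long, directed steps is transit. After decoding the tracks and making the routine check on a map, she divides each bird's search intervals by its search plus transit intervals.

**Question 3. What can she conclude about a bird with a low search share?**

She can take the result at face value: that bird spends more of its active time commuting and less on the ponds. Pooling gives the states the same meaning for every bird. She should call search putative foraging, because neither position nor immersion shows that a fish was caught.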